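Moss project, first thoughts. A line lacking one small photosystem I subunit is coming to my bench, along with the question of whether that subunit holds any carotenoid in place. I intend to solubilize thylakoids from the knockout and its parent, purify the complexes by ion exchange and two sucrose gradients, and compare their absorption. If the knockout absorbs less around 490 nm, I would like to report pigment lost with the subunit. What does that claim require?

Each spectrum will arise from everything in the collected band, including hydrophobic pigment that merely travels with the solubilized complex. In dodecyl maltoside trimers from wild-type Synechocystis and its Red_a mutant, unequal loose carotenoid can survive the purification I have in mind. A wild-type excess makes a dip at 350–520 nm with no structural carotenoid missing. One more gradient largely removes it and leaves the red chlorophyll difference nearly unchanged. Moss is untested, so I will treat this as an open possibility. A solvent extract won't help yet, since it pools loose and integral pigment.

I'll record both spectra, run both samples through another gentle 10–30% sucrose gradient in their detergent buffer, and record again. Each spectrum gets divided by its 550–750 nm area and multiplied by its own chlorophyll count before I subtract parent from knockout. I'll keep both difference curves, because the spin would also erase a real difference in the loose pool.

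I expect the red difference to hold steady. If only the dip vanishes, I'll call it loose pigment. Only a surviving dip goes forward to pigment analysis and independent preparations as a candidate subunit effect.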